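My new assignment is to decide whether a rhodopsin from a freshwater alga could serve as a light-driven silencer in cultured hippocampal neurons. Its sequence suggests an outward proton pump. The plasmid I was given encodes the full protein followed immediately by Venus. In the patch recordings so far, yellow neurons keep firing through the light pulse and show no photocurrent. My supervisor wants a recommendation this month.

Ordinarily one would drop a fluorescent but unresponsive candidate and try the next gene. That judges the rhodopsin by one fusion, when Venus on its tail could be what stops it working. Shrinking the label to a myc epitope wouldn't settle things, because tiny tags can be disabling too.

I want the unlabeled protein first, with a separate plasmid marking the cells. Still, an algal protein may never find the neuronal surface, so failure there would be ambiguous. In parallel I'll replace any predicted targeting peptide with a leader, the first 105 residues of the rat gastric H+/K+-ATPase β-subunit. That construct also gets Kir2.1's Golgi trafficking signal between rhodopsin and Venus, and its ER export signal after Venus.

I'll measure photocurrents in sister cultures, including the old plasmid and an established pump. Should deleting Venus suffice, I'll blame the label. Should the leader boost membrane fluorescence and current together, I'll suspect delivery.

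I'm extrapolating from roughly one protein in oocytes, and plenty of rhodopsins accept tags. Even so, I won't recommend abandoning ours until both versions have been patched.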